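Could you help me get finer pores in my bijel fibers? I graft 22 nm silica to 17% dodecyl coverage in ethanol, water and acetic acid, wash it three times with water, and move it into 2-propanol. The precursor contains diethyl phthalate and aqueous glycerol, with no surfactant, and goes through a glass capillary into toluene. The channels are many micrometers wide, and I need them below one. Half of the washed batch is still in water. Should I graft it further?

Keep your coverage, and titrate the remaining half to pH 7 with 0.1 M NaOH. Then centrifuge and redisperse it in 2-propanol twice, and cast as before. Your washes leave the dispersion around pH 3, and the last aqueous pH governs particle charge even in alcohol. Silica taken from pH 7–8 is more ionized and should give channels about ten times narrower. You might expect charge to hinder adsorption and coarsen the network, but that predicts the wrong direction. Judge success by confocal imaging across the fiber, because contact angles will hardly change.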